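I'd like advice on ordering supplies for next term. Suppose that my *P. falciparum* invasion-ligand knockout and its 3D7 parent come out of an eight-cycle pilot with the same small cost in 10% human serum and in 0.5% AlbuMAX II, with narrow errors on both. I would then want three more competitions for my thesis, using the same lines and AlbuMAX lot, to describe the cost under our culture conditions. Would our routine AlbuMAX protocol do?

Yes, run all three in AlbuMAX. Relying on that supplement is risky when a knockout has never been competed in anything else, because a cost that is scarcely visible there can be severe in serum. The pilot you describe would already have answered that question for these lines, with closely matching costs over enough cycles.

For each repeat, mix synchronized rings 1:1 in duplicate 5 mL cultures at 5% hematocrit and 1% parasitemia. Use RPMI 1640 containing 2 mM L-glutamine, 25 mM HEPES, 50 µM hypoxanthine and 0.5% AlbuMAX II. Feed daily, and cut the parasitemia back to 1% every second cycle.

Take DNA on the day of mixing and at each dilution, and read the knockout fraction, p, by calibrated qPCR. Fit ln[p/(1−p)] against the number of 48-hour cycles, and record the negative of the slope as that run's cost. Your thesis can then give the mean and its uncertainty across runs, together with the pilot and the media used. Order enough red cells and qPCR reagents for three AlbuMAX competitions.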